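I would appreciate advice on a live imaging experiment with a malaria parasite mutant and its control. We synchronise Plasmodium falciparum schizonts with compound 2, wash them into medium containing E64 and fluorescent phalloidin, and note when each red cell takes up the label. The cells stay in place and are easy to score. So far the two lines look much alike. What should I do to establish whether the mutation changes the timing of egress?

An event that still happens under an inhibitor may happen late. E64 permits vacuole rupture and poration, but it can make them take about twice as long after washout, with more scatter. It may also hide your phenotype, since treating both lines alike cancels nothing if the gene acts through an E64 target.

Repeat the timing without E64. Give both lines the same 4–6 hours in 1 µM compound 2, wash into 37°C medium with phalloidin, and begin filming at a fixed time within about 4.5 minutes. Let a 30-minute pilot in that medium set your window.

Score vacuole rupture by the sudden loss of DIC contrast. Poration precedes host rupture by seconds, so use fast frames or report rupture as its upper bound. Record cells already burst as rupturing by the first frame, and report the fraction that never bursts.

Reserve E64 for a separate arm testing protease dependence. Findings vary among labs, and evidence for masking is thin, so compare the mutant-minus-control difference with and without E64 over independent experiments.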